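How much of a band belongs to the thing it is named after? When the protein LC3B is coupled to lipid in a test tube, the product runs faster on a gel. So does a soluble intermediate, however, and measuring the whole fast band exaggerates the coupling.

A green fluorescent version of the enzyme SOD1 poses a similar difficulty. Although heavier than a mouse cell's own SOD1, it travels almost as far on native gels, where charge and shape also matter, and their activities get added together. Neither gel can apportion a signal between species that it fails to separate.

Consider a case from animal breeding.

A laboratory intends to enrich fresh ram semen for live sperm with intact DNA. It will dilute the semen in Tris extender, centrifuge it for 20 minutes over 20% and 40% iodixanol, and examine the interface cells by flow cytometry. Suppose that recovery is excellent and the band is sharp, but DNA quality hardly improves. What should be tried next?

Sharpness is no evidence of uniformity, since a density step compresses a whole range of cells into one line. Damaged sperm may be accompanying sound ones, much as the intermediate accompanies lipid-bound LC3B. The recovery figure would then overstate the useful yield, and abandoning iodixanol could waste a workable method. Whereas SOD1 is moved by changing its tag, here we would move the boundary.

Stallion semen provides the lead. Its dead and DNA-fragmented sperm float on 40%, which therefore acts only as a cushion. They part from intact sperm at about 30% (1.163 g/ml), so semen is loaded at 30% between 40% and 20%, and the 20%/30% interface is kept.

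For rams, this remains a suspicion to test. Run single layers from 20% to 60%, adopting as the cushion the lowest at which passage reaches a plateau. Above it, try lighter layers, starting around 30%. Measure fragmentation, viability, motility and morphology in each band and in unprocessed semen, and choose boundaries on both sides of the best population.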